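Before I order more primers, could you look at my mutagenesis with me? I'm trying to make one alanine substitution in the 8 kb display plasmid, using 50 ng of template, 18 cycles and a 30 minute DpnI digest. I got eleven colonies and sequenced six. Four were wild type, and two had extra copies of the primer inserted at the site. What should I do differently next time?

You have two problems: the wild types are most likely surviving template, and the insertions are a familiar artifact of fully complementary primers. Assuming that's your design, I would order a different pair.

- Use back-to-back, nonoverlapping primers with the substitution in just one, which largely prevents tandem copies. NEBaseChanger will design them.
- Drop to 1 to 5 ng of template. Run 25 cycles with Q5 or a similar enzyme, using the calculated annealing temperature and a four to five minute extension.
- Check for a clean 8 kb band. If there isn't one, try an annealing gradient or 3% DMSO before going further.
- Digest with DpnI for two hours at 37°C, mixing well. The template must come from a dam-positive strain such as DH5α.
- Clean up, phosphorylate and ligate before transforming, since this product is linear. A KLD mix also works.

Carry a no-polymerase control through the same steps. If it gives similar colony numbers, template is still getting through, so replace the DpnI. Send three or four clones for whole-plasmid sequencing and check the junction for missing bases.

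While you wait, sequence the remaining five colonies, since you only need one. If the full plasmid won't amplify, make two overlapping halves and join them by Gibson assembly.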